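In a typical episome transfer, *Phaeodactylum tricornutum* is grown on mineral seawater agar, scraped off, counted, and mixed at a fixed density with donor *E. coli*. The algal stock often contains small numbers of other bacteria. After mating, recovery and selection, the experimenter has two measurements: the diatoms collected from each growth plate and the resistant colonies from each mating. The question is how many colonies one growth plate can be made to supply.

A quick calculation would treat colonies per diatom as a constant, overlooking its dependence on how the diatoms were grown.

Let a plate supply H cells, and let a mating of n cells produce C colonies. Efficiency is e = C/n. The plate supports H/n matings, so its total yield is

Y = (H/n) × C = H × e.

Adding 5% LB to the ½×L1 growth agar raises H about twofold. Adjusting the suspension to a fixed density removes that difference from each mating, yet C still roughly doubles. Thus e doubles as well, and Y becomes approximately 2H × 2e = 4He. Leaving LB out for fear of feeding a few bacteria sacrifices both factors. Changed diatom physiology may explain the effect, but this is unproven.

In practice, grow lawns on the supplemented agar for four illuminated days at 18°C. Examine them for bacterial overgrowth, resuspend at 5 × 10⁸ cells/mL, and use 200 µL per mating.

These factors rest on limited evidence. Verify them by measuring H and e on both media at equal n, cleaning up heavily contaminated stocks beforehand.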